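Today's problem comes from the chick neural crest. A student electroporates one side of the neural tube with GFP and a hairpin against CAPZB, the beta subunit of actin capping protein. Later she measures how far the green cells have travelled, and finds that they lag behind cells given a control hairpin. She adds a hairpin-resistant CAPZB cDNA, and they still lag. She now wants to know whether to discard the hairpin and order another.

She should keep it for now. Ask yourselves what her cDNA makes. It makes half of a protein, because capping protein is an alpha-beta dimer whose subunits stabilize each other. You may object that she never touched alpha. True, but that doesn't mean spare alpha is waiting around. New beta that finds no mate can aggregate or be degraded, so even a perfectly specific hairpin can fail her test.

The experiment she needs puts resistant beta and alpha into the same cells, under promoters active at the same time. Beside the control hairpin, she runs the knockdown four ways: with empty vector, with beta, with alpha, and with both. She also expresses alpha and the pair without knockdown, since extra capping protein could itself alter movement.

If only the pair brings the distance back toward control, the defect is specific and rescue depends on the partner. I can't promise that outcome, as this reasoning has been tested in few systems. She can check its premise by blotting soluble and total beta, with and without added alpha.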